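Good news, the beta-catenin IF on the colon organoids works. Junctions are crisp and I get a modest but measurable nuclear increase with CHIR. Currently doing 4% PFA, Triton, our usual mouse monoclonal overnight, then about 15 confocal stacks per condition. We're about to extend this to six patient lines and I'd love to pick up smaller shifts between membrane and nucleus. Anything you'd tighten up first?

I'd keep the staining protocol and tighten the measurement first, since small shifts are most easily lost to junctional signal spilling into nuclei, dimming with depth, and variation between organoids.

Segment nuclei on DAPI and shrink the masks by about 0.5 to 1 µm. Add E-cadherin from another host species, or phalloidin, for an independent membrane mask. Report background-subtracted nuclear and membrane intensities separately as well as their ratio. Image at a consistent depth with a 40x or 63x immersion objective, a 1 Airy unit pinhole and fixed settings. If nuclei are barely above noise, add a second, brighter acquisition for them.

Then standardise the biology. Wnt and R-spondin raise the baseline, so try withdrawing them for about 24 hours before treatment, and match organoid size and days since passage. Check APC and CTNNB1 status for any tumour lines, because mutants may start high and barely respond to CHIR.

Before scaling up, run your current line with vehicle and 1, 3 and 6 µM CHIR on three separate days, with AXIN2 qPCR alongside. That shows the smallest shift you can reliably detect. Include a secondary-only control to establish background.

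For the six lines, 15 stacks is plenty if each is a different organoid. Put extra effort into three or four independent passages, and treat those as your replicates. Keep fixation time identical, reserve one antibody lot, and include your current line with and without CHIR in every batch.

If sensitivity still falls short, remove Matrigel with cold recovery solution before fixing and clear in fructose-glycerol to improve the deeper signal. You could also compare an antibody against non-phosphorylated beta-catenin, though it will still label junctions. Coat tips and tubes with 1% BSA so you don't lose scarce patient organoids to the plastic.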